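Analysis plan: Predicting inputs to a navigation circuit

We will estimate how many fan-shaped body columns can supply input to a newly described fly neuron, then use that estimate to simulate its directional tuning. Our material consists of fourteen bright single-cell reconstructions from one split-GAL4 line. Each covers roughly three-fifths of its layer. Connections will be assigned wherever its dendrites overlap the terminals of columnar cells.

Before assigning connections, we will verify dendritic extent. A driver can apparently truncate labeled arbors, and all fourteen cells would share that defect, understating their inputs. Evidence for this is limited, so we will check whether known types are shorter in our line than in others. We will also find the target, by soma and tract, in a line sharing neither hemidriver or in electron microscopy from another genotype. The simulation will use the independently observed extent. Lacking confirmation, we will run both partial and full coverage and report both tuning predictions.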